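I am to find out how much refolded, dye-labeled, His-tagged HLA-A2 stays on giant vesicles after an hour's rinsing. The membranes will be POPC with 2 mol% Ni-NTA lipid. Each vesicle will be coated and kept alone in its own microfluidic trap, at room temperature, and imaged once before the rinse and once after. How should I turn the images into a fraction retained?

Bleaching is the obvious worry, but two brief exposures should cost very little dye.

What gives me pause is treating a protein as evenly spread just because it has no receptor. Some anchored proteins gather where two coated membranes meet, probably because crowding and alignment let weak attractions cooperate. Refolded, labeled class I peptide-MHC can do this, sticking vesicles together unaided. If patches grew during my hour, they could drain the free membrane, and I would mistake that for loss into the buffer.

But that takes a second coated membrane, and my vesicles never meet one. With no contacts, I have no contact baseline to measure. I'll image each equator at fixed settings, average around the whole rim, subtract the local background, and divide the final intensity by the initial one.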